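An abundant protein coating algal oil droplets can appear no more concentrated in a crude droplet preparation than in control fractions. Contaminants possibly dilute it while shed coat enters the controls. A survey that admits only enriched proteins then throws out a true resident.

Similarly, a trawler can dock and unload with its transmitter silent. Software that recognises a landing only by a position inside the port misses the visit and joins two voyages together. In each case, a usual accompaniment of the event has become its definition.

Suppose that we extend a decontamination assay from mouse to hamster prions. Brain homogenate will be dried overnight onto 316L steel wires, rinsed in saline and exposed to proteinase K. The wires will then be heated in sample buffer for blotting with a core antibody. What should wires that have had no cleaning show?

The tempting prediction again treats a customary sign as obligatory, which selectively erases the cases without it. The sign here, like enrichment or the port signal, is a 6–8 kDa fall in size. Demanding it could make contaminated wires read as negative.

Mouse prion protein (PrP) digested on steel beads can persist as fainter, unshifted bands, possibly because the surface protects cleavage sites. For hamster material on wires this is only a suspicion, so be ready for either position.

To settle it, run infected and uninfected wires and both free homogenates, each with and without enzyme, starting at 25 µg/mL for 30 minutes at 37°C. Both wire sets should show PrP undigested. Digestion should clear all uninfected samples and shift the infected homogenate. If those controls hold, any PrP left on infected wires counts as resistant.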